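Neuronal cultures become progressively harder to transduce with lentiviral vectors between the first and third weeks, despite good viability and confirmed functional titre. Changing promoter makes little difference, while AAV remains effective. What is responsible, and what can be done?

The likeliest problem is reduced lentiviral entry as neurons mature. AAV is much smaller, uses different receptors and needs no reverse transcription, so three causes fit:

- Accumulating hyaluronan-rich matrix may exclude the particles. Add fresh bovine testicular hyaluronidase at 10 to 30 U/mL with the virus and leave both on for at least 48 hours. Higher doses can kill neurons. Chondroitinase ABC (about 0.1 U/mL) for two hours beforehand is another option.
- The LDL receptors used by VSV-G may decline. Try another envelope, such as rabies G.
- SAMHD1 and low nucleotide levels may limit reverse transcription. Try deoxynucleosides or Vpx, though Vpx is best suited to human cells.

Start with digestion in young and old cultures alongside untreated controls, since rescue implicates matrix. It may help less by the third week and can alter synaptic function, so check labelling, survival and your readout. Avoid Polybrene, which damages neurites. If nothing helps, transduce in the first week with an inducible construct, or use AAV where the insert fits.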